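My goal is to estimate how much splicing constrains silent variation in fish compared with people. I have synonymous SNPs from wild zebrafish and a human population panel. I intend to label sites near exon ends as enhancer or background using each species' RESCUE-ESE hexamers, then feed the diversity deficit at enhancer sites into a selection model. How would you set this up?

Settle the site labels before fitting anything. Most zebrafish hexamers are C-heavy, short of A, and biased towards amino acids avoided near fish exon ends. They could put real enhancers into your background class and make fish appear less constrained.

Check both lists' shared and private motifs against the base content of coding DNA and verified enhancers, which often show the opposite skew. Then derive boundary slopes without motifs by regressing amino acid frequency on distance, over codons 2 to 34, in each half of codon-trimmed internal exons. Use 23 groups, dividing serine, leucine and arginine by codon block.

Express each group's abundance across all hexamer frames as (observed − expected) / standard deviation, with random lists drawn at genomic codon frequencies. Its rank correlation with the slopes should be negative. A positive value with odd composition, despite similar slopes in both species, implicates the list.

In that case, label both genomes using the human set and then the shared set, after testing each likewise, and fit your model twice. Distrust a species gap that changes with the labels. Keep fish-only matches as a third class, because some may be real enhancers and the substitutes remain unverified in fish.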